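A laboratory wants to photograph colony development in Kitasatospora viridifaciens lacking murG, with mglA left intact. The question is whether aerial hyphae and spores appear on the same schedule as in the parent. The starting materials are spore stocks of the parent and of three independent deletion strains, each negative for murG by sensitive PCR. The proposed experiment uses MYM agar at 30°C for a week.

Plate the strains directly on MYM as proposed. The reasoning follows from what must happen before a mutant colony can be seen.

First, a cell must lose its last copy of the gene and establish a lineage. Second, that lineage must grow on the test medium. When a new knockout is selected, a colony requires both events, so an empty plate cannot reveal which one failed.

For murG in this species, the first event is the obstacle on MYM. That is why new deletions are selected on high-sucrose L-phase medium and moved only after confirmation.

These stocks, however, are spores of verified deletion strains. The first event has already happened, so the plates measure only the second, which is exactly what the laboratory wants to know. Sucrose has no recovery problem to solve here, and it could induce wall-deficient cells that confuse the photographs.

Therefore, spread equal numbers of viable spores on one batch of MYM, incubate the plates together, photograph them daily, and compare each mutant with the parent through day seven.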